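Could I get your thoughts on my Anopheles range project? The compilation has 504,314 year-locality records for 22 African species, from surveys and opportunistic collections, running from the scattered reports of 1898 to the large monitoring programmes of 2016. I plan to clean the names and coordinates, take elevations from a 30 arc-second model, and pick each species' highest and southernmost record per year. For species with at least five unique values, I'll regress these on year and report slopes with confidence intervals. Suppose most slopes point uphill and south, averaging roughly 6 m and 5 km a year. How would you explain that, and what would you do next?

Your readout is the most extreme place where someone caught a species in a given year. That responds to where the mosquito lives, but also to how often and where people looked. From an unchanging distribution, the highest of ten independent records falls around the 91st percentile on average, while the highest of a thousand falls around the 99.9th. With completely fixed ranges, moving from scattered reports to large programmes would therefore give you uphill and southward slopes in most species, often with confidence intervals excluding zero.

Could that be large enough? Over 118 years, your slopes amount to about 700 m and 600 km. As a rough normal approximation, the expected maximum rises from 1.5 to 3.2 standard deviations above the mean between those sample sizes. An elevation spread of 400 m and a north-south spread of 350 km would then reproduce your entire result. Both are plausible for widespread African species.

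Changing survey geography could add to this, since programmes reaching highlands or southern districts would find populations that had always been there. Cleaning coordinates and requiring five unique values address neither problem, and agreement among species offers little reassurance because they share a collecting history.

I would read the slopes as expansion of the recorded range, with growing effort capable of explaining much or all of it. Warming may contribute, but these regressions cannot say how much. Next, collapse duplicates to unique species-site-years, shuffle years within species while preserving annual counts, and rerun the analysis to see what slopes effort alone produces. Then subsample periods to equal size within consistently surveyed areas, and check whether northern and lower limits also move outward. Where sites were revisited, fit occupancy models using other Anopheles records as evidence of searching. Only shifts surviving those checks should be compared with local temperature, land use and vector control.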